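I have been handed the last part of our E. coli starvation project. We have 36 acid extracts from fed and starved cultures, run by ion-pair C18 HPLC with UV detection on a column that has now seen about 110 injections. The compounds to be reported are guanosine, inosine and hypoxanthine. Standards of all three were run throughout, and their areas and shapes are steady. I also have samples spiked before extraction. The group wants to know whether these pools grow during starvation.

Does the column's history give me any reason to distrust these areas? It would if I were measuring ppGpp. After only 30–50 injections of bacterial extract, that peak can split into a sharp part and a flat part, probably because accumulated divalent metals bind its phosphate groups. Integrating the sharp part then gives too little. That work calls for routine washing with 50 mM EDTA at pH 8.0, and sometimes a separate anion-exchange run.

My targets, however, are two nucleosides and a free base. None carries a phosphate, so that interaction cannot occur. The steady standards are also the very compounds I am reporting, which makes them the right evidence about the column. I have no reason to add a chelating wash or repeat the runs.

I will integrate the peaks normally, convert areas with each compound's calibration curve, divide by its own spike recovery and normalize to the amount of cells harvested. Then I can compare fed and starved cultures. The column gets its usual rinse and organic wash.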